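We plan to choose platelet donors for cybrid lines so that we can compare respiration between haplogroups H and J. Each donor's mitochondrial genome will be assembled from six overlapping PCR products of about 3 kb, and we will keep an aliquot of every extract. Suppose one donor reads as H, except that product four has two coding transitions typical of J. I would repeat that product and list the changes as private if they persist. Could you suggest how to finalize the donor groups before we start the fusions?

Hold that donor out of the H group until you have also retested a product that reads as H. A lone conflicting product is usually the faulty one. However, in human genomes assembled this way, it can be the only one that matches the donor's stock, while the other five come from different DNA. Your repeat would then succeed, and you could put J mitochondria into a line labeled H.

1. Map the extra and missing variants to products, taking H and J as the candidate lineages.
2. Weight the conflicts. Most coding transversions and indels count 3, ordinary coding transitions and spacer indels 2, most coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0.
3. Leave out private variants, add up the conflicts against each lineage, and keep the smaller total. Your two transitions count because J explains them. If both are ordinary, they give 4 against H, and the total against J should be much larger. A score of 6 or more strongly indicates a mosaic, although sequencing artifacts can reach it too. A misleading majority can score lower, so I would investigate from 3, a cutoff with an unsettled false-alarm rate.
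4. Compare raw reads where product four overlaps its neighbors. Disagreement at lineage markers points to different templates.
5. Amplify all of product four from the stock aliquot, with a blank, and sequence it through both overlaps.
6. From the same stock, retest a segment of another product that distinguishes H from J, since the overlaps may lack markers.

If product four now reads as H and the other segment agrees, replace the faulty product. If its variants persist and the other segment stays H, assess them as possible private mutations. If any fresh read contradicts the five H products, resequence the whole genome and assign the donor from that sequence before doing any fusions.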